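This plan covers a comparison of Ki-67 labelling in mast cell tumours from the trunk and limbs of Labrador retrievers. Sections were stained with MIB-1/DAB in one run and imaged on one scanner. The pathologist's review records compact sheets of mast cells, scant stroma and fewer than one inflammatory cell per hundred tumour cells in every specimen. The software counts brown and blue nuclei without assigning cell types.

We will use ordinary percent positive. Automated scores can be inflated when plentiful granulocytes pick up faint, nonspecific DAB and are counted as proliferating. Here, inflammation is negligible throughout and stroma is scant, so nearly every detected nucleus belongs to the tumour. Accepting only dark nuclei would discard real labelling for little benefit.

Within each tumour outline, we will apply one threshold above background and calculate 100 × positive nuclei / all nuclei, including pale positives. After checking selected fields manually, we will compare the two sites using one value per dog.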